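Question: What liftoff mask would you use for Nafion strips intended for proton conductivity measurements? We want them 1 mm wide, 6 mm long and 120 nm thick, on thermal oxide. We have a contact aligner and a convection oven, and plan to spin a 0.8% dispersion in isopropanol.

Best answer: Your material arrives as a liquid hundreds of times deeper than the film it leaves. In such coatings, shallow relief stays flooded until late, which probably lets the solids dry continuously over the pattern.

With about 0.3% solids by volume, your 120 nm represents 40 µm of liquid. Ordinary 1–2 µm resist could leave the strips tied to their surroundings, and tears from liftoff would make the conductivity read low.

Start with 15–20 µm of AZ 4620, so that each strip dries in its own trench. This rests on one group's practice, with no established lower limit, but don't assume that ten times the dry film is enough. Spin at 750–1000 rpm for 3–10 seconds, then bake at 120 °C for 20 minutes. Work out stripping conditions on a spare piece, inspect the edges, and measure thickness on the strips themselves, as deep trenches may hold more than a flat wafer.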